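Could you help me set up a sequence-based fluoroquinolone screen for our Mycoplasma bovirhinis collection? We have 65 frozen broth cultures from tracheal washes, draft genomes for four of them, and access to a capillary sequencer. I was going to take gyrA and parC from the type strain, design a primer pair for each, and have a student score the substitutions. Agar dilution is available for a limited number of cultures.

Budget for a third primer pair. This species often carries parC′, a homolog about 76% identical to ParC at the protein level, usually in addition to the ordinary gene. Where it is common, roughly half the isolates with a Ser80 change may have it only there. Your student would see excellent wild-type parC traces and have no reason to doubt them.

Start with your drafts. Run tblastn with ParC under genetic code 4, separate out GyrA, and group the remaining homologs, expecting at least 95% identity within a type. Four genomes cannot rule parC′ out. If it is missing, sequence an isolate with a high minimum inhibitory concentration (MIC) despite normal or unamplifiable parC.

Next, design 450–550 bp amplicons for gyrA, parC and parC′. Cover codons 70–90 of GyrA and 67–87 of each ParC, numbered as in Escherichia coli. These stretches are conserved, so anchor the primer 3′ ends where the flanks differ. Sequence both homolog products from a dual carrier to prove specificity.

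Clone your broths before extraction. Mixed strains can produce false mutation combinations, and M. verecundum can cross-amplify with parC′ primers. Give every clone all three reactions. Accept the absence of one homolog if controls work, but reject any test in which both fail.

Have the student score GyrA Ser83 plus Ser80 substitutions, in either or both homologs, as low susceptibility. GyrA alone tells you little. Reserve higher susceptibility for clones whose ParC homologs are all wild type, and send other patterns, such as Glu87 plus Ser80 changes, for MICs.

Finally, run agar dilution on some predicted susceptible clones and some mutants, including those altered only in parC′. The groups may overlap slightly, but an unexplained high MIC should prompt a search for another copy. The role of parC′ is inferred from association in Japan, so this local check matters. Without clinical breakpoints, report MIC groups and make no promise of cure.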